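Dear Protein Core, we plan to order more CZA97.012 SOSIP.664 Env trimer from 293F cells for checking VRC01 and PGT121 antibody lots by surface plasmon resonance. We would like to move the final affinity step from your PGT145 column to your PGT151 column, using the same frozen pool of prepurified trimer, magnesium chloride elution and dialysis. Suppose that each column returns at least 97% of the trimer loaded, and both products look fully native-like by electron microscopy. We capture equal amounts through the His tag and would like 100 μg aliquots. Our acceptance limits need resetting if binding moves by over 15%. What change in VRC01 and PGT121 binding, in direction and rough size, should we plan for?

The strongest reason to expect a difference is that an affinity column selects as well as purifies. PGT145 recognises the trimer apex, whereas PGT151 recognises a glycan-dependent site at the gp120–gp41 interface, so they could retain different conformers or glycoforms. Electron microscopy would not exclude this, since trimers of identical appearance can differ in the glycans around the PGT121 and VRC01 sites.

Your recoveries, however, leave very little room for selection. Both columns receive the same pool and each loses at most 3%. If one discarded only inactive molecules, binding per unit mass would rise by about 3%. Even opposing losses would separate the products by only a few percent. Reaching 15% would require much of the signal to come from a small minority of trimers, which is implausible for these antibodies in a working lot assay.

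The columns could also alter what passes through them. Concentrated magnesium chloride can perturb protein, but that exposure and the dialysis are common to both routes, as is the pool's freezing history. PGT151 holds the trimer in an asymmetric conformation, but this should relax after release, and I see no good basis for forecasting a lasting imprint.

Leached antibody deserves a separate look, because it could accompany Env onto the chip, adding mass and influencing binding. A 15% mass error would need very roughly one IgG for every two or three trimers. That would be gross leakage from a covalently coupled column and hard to reconcile with clean micrographs. Finally, the His tag is unchanged, and matching capture levels compensates for modest concentration errors or adsorption losses in 100 μg aliquots.

Plan for essentially no change in either VRC01 or PGT121 binding, with any difference within about 5% and in no predictable direction. Order the 100 μg aliquots from the PGT151 column and keep your present acceptance limits. I am confident, chiefly because of the near-complete recoveries, that the switch will not move binding by 15%.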